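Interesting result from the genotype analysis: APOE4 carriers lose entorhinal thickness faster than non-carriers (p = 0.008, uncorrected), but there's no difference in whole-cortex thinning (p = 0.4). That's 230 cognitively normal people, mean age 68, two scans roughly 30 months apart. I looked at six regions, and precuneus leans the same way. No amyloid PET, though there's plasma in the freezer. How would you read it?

I'd read it as plausible, moderate evidence of faster regional thinning in carriers. It just survives Bonferroni correction for six regions (p = 0.048), provided those were all you tested. Entorhinal cortex is affected early in Alzheimer's disease, and a focal effect would barely move the whole-cortex average. Preclinical disease in some carriers is therefore a reasonable explanation, though unproven, and the precuneus trend adds only a little.

I'd take it forward in this order:

1. Inspect entorhinal surfaces blind to genotype, since nearby dura often causes errors. Use longitudinal processing and check that motion is similar between groups.

2. Estimate annual change with a confidence interval, adjusting for age, sex and any scanner differences. See whether it survives robust regression and omitting e4 homozygotes and e2/e4 carriers.

3. Before claiming specificity, test whether genotype predicts entorhinal percentage change minus change elsewhere. One significant and one nonsignificant result don't establish a difference. Whole-cortex change over 30 months is probably not very reliable either, since averaging shrinks true differences between people along with the noise, so check whether its confidence interval still allows a widespread effect.

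4. Assay plasma p-tau217, your best stand-in for amyloid PET. Use baseline samples, ideally EDTA, blinded and randomised across plates, and account for kidney function. Add GFAP if funds allow.

Write down the plasma analysis first. If p-tau217 predicts thinning and the genotype effect shrinks on adjustment, that supports early Alzheimer's pathology. If the effect persists, an amyloid-independent route is possible but not established. Either way, ADNI or OASIS-3 would let you attempt replication with PET.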